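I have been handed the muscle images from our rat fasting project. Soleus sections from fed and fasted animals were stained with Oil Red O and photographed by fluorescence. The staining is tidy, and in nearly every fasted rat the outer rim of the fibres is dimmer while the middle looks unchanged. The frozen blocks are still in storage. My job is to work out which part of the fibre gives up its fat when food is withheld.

Where lipid appears to lie in a fibre depends partly on the dye. Oil Red O shifts the signal towards the edge, perhaps because it stains membrane lipids and its background hides droplets. It can miss half or more of the droplets that BODIPY 493/503 reveals, and it can make a loss throughout the fibre look confined to the rim. Agreement among my rats is no protection, since they all had the same stain.

So I need new sections before I interpret anything.

1. I will mount fed and fasted cryosections together, fix them, label fibre type and laminin, and stain with BODIPY for 20 minutes in darkness.
2. I will excite at 488 nm, record the emission window and image within about a day, because droplet counts decline with time.
3. I will separate the centre from a 2 µm peripheral band, then repeat with 5 µm.
4. With uniform thresholds, I will calculate 100 × stained area / region area, along with droplet density and size.
5. I will start with at least 13 fibres per type per muscle and refine that number by repeatedly subsampling a larger pilot set.
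6. I will measure the same fibres in serial sections and check that the fasting effect exceeds the coefficient of variation, 100 × SD / mean.
7. I will test the region-by-feeding interaction, with the rat as the unit of replication.

The evidence for this bias is limited and comes from human muscle, so I will stain adjacent sections with Oil Red O to see how the dyes compare in rats. BODIPY is not proven unbiased either, and electron microscopy would give an independent check.

If the blocks are unusable, I can report reduced peripheral staining and explain that central loss may have been missed. I cannot say that fasting draws preferentially on the rim.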